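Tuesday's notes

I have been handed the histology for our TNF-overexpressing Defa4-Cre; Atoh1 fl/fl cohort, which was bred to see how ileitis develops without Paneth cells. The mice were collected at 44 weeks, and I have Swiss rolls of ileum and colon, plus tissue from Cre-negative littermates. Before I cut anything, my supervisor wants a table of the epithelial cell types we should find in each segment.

My first instinct is to cross out Paneth cells alone, but that considers only the driver. Goblet and enteroendocrine cells need Atoh1 too, and in this cross the loss broadens with age.

For 44 weeks, I will enter mostly enterocytes in the ileum, with all three lineages scarce or absent. Ileal tuft cells get a question mark because they can arise without Atoh1. Under colon, I will enter colonocytes, goblet, enteroendocrine and tuft cells, with Paneth cells normally absent.

Perhaps mutant crypts accumulate after rare stem cell recombination, though that is untested. Even the timing is poorly established, so I need counts. I will stain lysozyme, MUC2, chromogranin A and DCLK1, letting each colon vouch for the last three. Then I will score crypt-villus units against littermates and request eight-week-old mutants and controls for comparison.

If the prediction holds, this cohort tells us about ileitis under broad secretory loss. Our Paneth question would need validated young mice, backed by a model that kills the recombined cells outright.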